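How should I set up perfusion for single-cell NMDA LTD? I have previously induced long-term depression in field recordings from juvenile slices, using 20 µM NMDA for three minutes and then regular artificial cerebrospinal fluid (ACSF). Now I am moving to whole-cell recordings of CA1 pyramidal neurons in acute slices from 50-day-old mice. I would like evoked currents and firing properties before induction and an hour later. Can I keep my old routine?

Switch straight from NMDA to 100 µM APV for five minutes. Blocking the receptors gives the stimulus a definite end, and LTD still develops.

Plain washout can work for juvenile field recordings, but at your animals' age some neurons depolarize and never come back. The probable explanation is that leftover NMDA keeps driving receptors whose magnesium block has been relieved. Throwing out those recordings may leave you studying only the toughest cells.

Here is the full routine.

1. Make ACSF with (in mM) 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate, and bubble it with carbogen.
2. Fill three lines with plain ACSF, ACSF plus 20 µM NMDA, and ACSF plus 100 µM APV. Match their delays so that the blocker follows the agonist without a gap.
3. Take your baseline at 32°C with a flow of 3 mL/min.
4. Run NMDA for three minutes, APV for five, and plain ACSF thereafter.

You should see a large depolarization with around four minutes of spiking, followed by lasting recovery to about the starting potential. Expect currents to shrink by a little under a third at one hour. Cells that recover may still spike less during long steps.

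Interleave controls of the same duration that get only the APV step. Their resting potential should be unaffected and their currents should fall just a few percent. You need them for your firing measurements, because threshold can creep upward and the upstroke can slow without any NMDA. For specificity, confirm that APV throughout induction prevents LTD.

Treat this as a workable recipe that has not been optimized. The cell loss is a qualitative observation, and the separate value of APV, ascorbate and magnesium is unmeasured. Keep a tally of unrecovered cells in each group. If you keep losing them, find out when APV really reaches the bath. If you get no LTD, suspect early APV or carryover. Also, you cannot read NMDA receptor responses until the blocker has washed out.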